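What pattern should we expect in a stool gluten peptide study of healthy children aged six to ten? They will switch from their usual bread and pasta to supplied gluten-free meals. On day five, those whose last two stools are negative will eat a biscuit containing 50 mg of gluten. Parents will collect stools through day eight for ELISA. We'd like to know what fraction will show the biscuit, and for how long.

You are looking for a small input shortly after stopping a much larger one, with a couple of blank samples as the boundary. Material that is excreted sporadically can cross such a boundary unseen and add to whatever is measured next. The large input here is the children's everyday diet, which supplies grams of gluten. I would therefore expect an apparent detection rate somewhat above the true one, and perhaps late positives that make the biscuit seem longer-lived than it is.

In adults, 50 mg shows up in roughly seven in ten, between half a day and three days afterwards. But peptides from gram doses can recur a week or more after eating, following several negative days and at much the same concentrations, possibly because some gluten is held in the gut. I suspect that children do likewise, though their timing may differ. If so, none of your positives could confidently be assigned to the biscuit, whatever the two preceding stools showed.

Extend the run-in beyond a week and keep the negative-stool requirement. Two weeks is prudent, although nobody can yet promise it is enough. Also randomise some children to a gluten-free biscuit, with identical entry rules and collection times. If the old diet has cleared, they should remain negative. If they don't, use their rate to estimate carryover, and label individual positives in the dosed group "indeterminate, possible carryover".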